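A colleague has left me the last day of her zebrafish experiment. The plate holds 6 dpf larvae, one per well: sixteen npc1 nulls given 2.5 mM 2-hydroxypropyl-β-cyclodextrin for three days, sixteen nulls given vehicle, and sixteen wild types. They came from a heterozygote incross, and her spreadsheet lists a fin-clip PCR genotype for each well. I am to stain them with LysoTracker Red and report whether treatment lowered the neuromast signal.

A rushed report on this sort of experiment can mistake healthy siblings for rescued mutants. That happens when larvae are chosen by brightness just after staining at 3 dpf, before two hours in clean water have let the siblings fade. These fish, however, were each identified by PCR and housed singly. Dye played no part in assigning them, so I have no sorting error to fix and no reason to add a sorting washout.

I will do the ordinary readout. I will stain all three groups alike, rinse, anesthetize and image the same lateral line neuromasts with fixed settings, keeping the time from staining to imaging consistent. After subtracting background, I will average within each larva and compare treated mutants with vehicle mutants.

The vehicle group should be around half again as bright as the wild types. If the treated group falls toward normal, I can report a real reduction. I will confine that claim to neuromasts, since they sit in the drug solution and cannot tell me about the liver or survival.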